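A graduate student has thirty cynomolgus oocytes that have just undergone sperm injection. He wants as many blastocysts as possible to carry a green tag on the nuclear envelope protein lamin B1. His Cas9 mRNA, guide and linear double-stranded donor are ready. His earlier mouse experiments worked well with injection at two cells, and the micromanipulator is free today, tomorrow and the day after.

**When should he inject?** He should inject today, once the zygotes show two pronuclei. Evidence is limited, but this remains the default unless later injection wins side by side.

**Why not wait, as in mice?** Cynomolgus embryos insert donors much less readily at two cells, and less again at four, even though genome activation is nearer and every cell is injected.

**What could raise his yield further?** He can briefly suppress a rival repair pathway by co-injecting CasRx mRNA (100 ng/µl) with three or four POLQ guides (50 ng/µl each).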